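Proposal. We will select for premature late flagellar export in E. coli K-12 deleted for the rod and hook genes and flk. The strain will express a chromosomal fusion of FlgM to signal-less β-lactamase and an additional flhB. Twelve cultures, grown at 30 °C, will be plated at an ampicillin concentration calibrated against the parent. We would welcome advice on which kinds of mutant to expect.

Review. The design suppresses the easiest way to pass a test that is indifferent to how it is passed. In such designs, other mechanisms account for the remaining successes, without announcing themselves. Nematode researchers meet this when odour learning survives the silencing of one neuron type, probably because others cover for it.

Your additional flhB does the silencing, by hiding common recessive mutants, and resistance is the performance that survives. Rare ways of moving the enzyme into the periplasm should become prominent, so a forecast confined to switch regulators would probably overstate their yield and misdirect the sequencing.

In comparable Salmonella strains, about half the survivors can carry prl alleles of secY, which let Sec export the reporter without a signal peptide. The flagellar survivors can carry partial defects in the pore genes fliQ, fliP or fliR. These permit FliK to trigger the switch without a rod or hook, probably by delaying its transit. I suspect you will see both classes, although the proportions are rough and may differ in E. coli. To settle it, delete fliP from each isolate, and examine secY in those that stay resistant. For the others, sequence the pore genes, then separately delete fliK and restore flk. Either should stop a pore mutant's late export.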